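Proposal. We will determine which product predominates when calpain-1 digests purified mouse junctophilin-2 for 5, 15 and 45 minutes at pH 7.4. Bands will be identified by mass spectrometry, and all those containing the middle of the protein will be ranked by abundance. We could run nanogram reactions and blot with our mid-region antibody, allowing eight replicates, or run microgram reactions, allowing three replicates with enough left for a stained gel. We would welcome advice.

Review. A ranking compares different molecules with one another. It holds only if the assay registers them about equally, since otherwise a scarce but conspicuous species can outrank a plentiful one. Replication merely makes the wrong order more convincing.

Your species are long and short pieces of junctophilin-2, for which this is a real difficulty. A mid-region antibody can give strong bands for the large forms and weak ones for shorter products that stain readily. You could name a large intermediate as the main product well after most of it had been cut again. Neither the cause nor the size of this bias is established, so there is no correction to borrow.

Choose the larger reactions. Even fully denatured fragments with an identical epitope can differ greatly in blot signal per molecule, and the stain gives you a view that doesn't depend on the antibody. Split each digest between Coomassie and blot, using dilutions in the linear range of each. Divide each stained intensity by the fragment's sequence-calculated mass, since proline-rich pieces can run far above their true size. Dye binding varies with composition, so treat close values as ties. Where a clearly stained fragment blots faintly, base its rank on the stain.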